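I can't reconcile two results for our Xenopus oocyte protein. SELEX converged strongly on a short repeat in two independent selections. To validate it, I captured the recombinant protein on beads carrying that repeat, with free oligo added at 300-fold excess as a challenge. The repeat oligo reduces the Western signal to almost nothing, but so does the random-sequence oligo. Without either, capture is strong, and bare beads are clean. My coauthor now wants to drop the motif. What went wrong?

Probably nothing went wrong except that the challenge was too strong to discriminate, so I wouldn't drop the motif yet. Most nucleic acid binding proteins also bind random sequence weakly, and a 300-fold excess can swamp even a real 10- to 100-fold preference. A random oligo also offers many overlapping binding sites, including near matches to a short repeat. Two independent selections support the motif, while your experiment shows only that both competitors work at this dose.

Repeat the capture with each competitor at 0, 1, 3, 10, 30, 100 and 300-fold over the immobilised oligo. Premix competitor and beads before adding protein, and keep the protein limiting. Use the SELEX buffer, including its salt and any carrier, since low salt favours nonspecific binding. Replace the random oligo with one of the same length, composition and strandedness as the repeat, with the motif disrupted. Quantify against a dilution series of input, because a Western can make two quite different weak signals both look like nothing. The result you want is the competitor concentration that halves capture, and a reproducible gap of several-fold or more supports specificity.

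If the curves overlap, the next possibility is that your oligo lacks something the selected molecules had, such as enough repeat copies, the right strand, flanking sequence or a fold. Test a full-length winning clone against the starting library, and against the same clone with the motif mutated. If even the winner does no better than the library, consider whether SELEX enriched for binding to the tag or matrix, or for easy amplification, since both selections could share that bias. A tag-only control and any protein-free selection data will help there.

For the paper, I'd measure affinities for the repeat and mutant directly by fluorescence anisotropy, SPR or gel shift. If the motif is DNA, include each strand separately and the duplex, each with a scrambled control. The protein may bind one form far more tightly than the one on your beads, and competition only compares what is in the tube. Vary the repeat number at constant length too, since a single copy may bind poorly. Agree with your coauthor now that the motif stays if mutating it clearly weakens binding, and goes if the protein shows no preference in any of these forms, even in the full selected sequence.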